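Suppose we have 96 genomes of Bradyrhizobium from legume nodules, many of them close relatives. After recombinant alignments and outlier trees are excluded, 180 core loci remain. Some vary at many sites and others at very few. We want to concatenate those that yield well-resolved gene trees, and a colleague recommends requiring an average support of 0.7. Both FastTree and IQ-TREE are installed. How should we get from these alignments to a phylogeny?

Score the loci with IQ-TREE, and never transfer its cutoff unchanged to FastTree. The reason follows from how supports arise.

Substitutions accumulate along branches, so short branches leave little evidence. An SH-type support assesses the likelihood advantage of a branch over its two neighboring rearrangements. Those likelihoods depend on the model and the implementation as well as the alignment. FastTree's supports come out much higher, possibly because its fixed model fits less well, or because it treats identical sequences and near-zero branches differently.

For a tree with n internal branches, define the score as S = (s₁ + … + sₙ)/n, counting zeros and dividing by 100 for IQ-TREE. If one program raises supports by an average of d, it also raises S by d. Requiring S ≥ 0.7 then amounts to requiring only 0.7 − d on the original scale. Neither averaging nor matching units removes that shift, which can turn a filter that keeps about half the loci into one that keeps nearly all.

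This leads to the following procedure.

1. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one locus per core, narrowing the models with `-mset` if needed.
2. Compute S and begin with a cutoff of 0.7–0.75.
3. If FastTree is unavoidable, run `FastTree -nt -gtr -gamma` in double precision. A reasonable but untested calibration is to score about 50 representative loci both ways, choose the cutoff that best reproduces IQ-TREE's selections, and verify it on other loci. If rankings differ greatly, no cutoff will do, so keep IQ-TREE.
4. Examine the distribution of S and the fraction kept. If FastTree passes almost everything, rescore a sample with IQ-TREE.
5. Analyze the concatenation in IQ-TREE with model selection and several independent searches.
6. Compare the result with the tree from all 180 loci, remembering that nearly identical inputs make agreement uninformative. Report the program, model, cutoff and retained fraction.

Evidence on the size of d is narrow, and it may differ for proteins or deeper divergences. Better species-tree accuracy from this filtering is not established.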